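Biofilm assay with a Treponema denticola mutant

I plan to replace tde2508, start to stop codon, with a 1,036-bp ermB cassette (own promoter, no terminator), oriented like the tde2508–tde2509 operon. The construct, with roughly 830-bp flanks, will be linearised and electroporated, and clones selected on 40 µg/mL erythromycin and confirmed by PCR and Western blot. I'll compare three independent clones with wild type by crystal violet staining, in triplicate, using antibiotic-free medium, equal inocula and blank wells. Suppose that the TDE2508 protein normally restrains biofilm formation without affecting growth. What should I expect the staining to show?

Crystal violet reports attached biomass, so removing a protein that restrains biofilm formation should increase staining. With equal inocula, unchanged growth and no erythromycin in the assay, differences in cell number or antibiotic stress should not obscure that increase.

Because tde2509 lies downstream in the same operon, it is reasonable to ask whether the replacement could silence it and alter the phenotype. That would mainly happen if the insert stopped transcription or drove it in the opposite direction. Your cassette has no terminator and points the same way as the operon, so transcription from both the native and ermB promoters can continue into tde2509. Its expression may not match wild type exactly, but a loss large enough to change the outcome is unlikely.

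Expect all three mutant clones to stain more heavily than wild type, giving similar, higher blank-corrected absorbances. The size of the increase will depend on how strongly TDE2508 normally holds biofilm formation back.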